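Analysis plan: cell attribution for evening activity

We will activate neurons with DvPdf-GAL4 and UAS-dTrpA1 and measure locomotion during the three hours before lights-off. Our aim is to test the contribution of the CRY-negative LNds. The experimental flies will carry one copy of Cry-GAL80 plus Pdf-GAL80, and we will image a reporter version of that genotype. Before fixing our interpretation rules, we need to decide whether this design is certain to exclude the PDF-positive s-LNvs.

The design is the right first choice, but exclusion will count as achieved only after imaging. Pdf-GAL80 alone removes DvPdf-GAL4 reporter expression from PDF neurons, which gives us good reason to expect success. The combination still needs its own confirmation.

We include Pdf-GAL80 because a single dose of Cry-GAL80 shuts this driver off in the fifth s-LNv and the CRY-positive LNd while leaving it on in the PDF-positive s-LNvs, their CRY-positive classification notwithstanding.

Brains carrying both repressors will be processed alongside brains carrying neither. We will stain for GFP and PDF and hold acquisition settings constant and below saturation. The genotype will pass if GFP is absent from both the cell bodies and the dorsal projections of the PDF-positive s-LNvs. We will also confirm labeling in the CRY-negative LNds, whose continued expression is less firmly established.

If PDF-positive s-LNvs retain signal, we will report them as targeted and withhold attribution to CRY-negative cells. If the genotype passes, we will analyze the activity data with those neurons treated as excluded.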